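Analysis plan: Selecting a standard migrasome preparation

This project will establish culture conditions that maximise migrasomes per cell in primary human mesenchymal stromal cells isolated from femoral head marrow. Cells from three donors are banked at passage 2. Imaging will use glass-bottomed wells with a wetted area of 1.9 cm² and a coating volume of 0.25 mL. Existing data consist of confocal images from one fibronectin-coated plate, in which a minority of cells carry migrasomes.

Make poly-L-lysine at 5 µg/cm² the lead condition, with fibronectin at the same density as the reference. Both require 5 × 1.9 ÷ 0.25 = 38 µg/mL.

Optimising fibronectin alone would treat migration as the only source of migrasomes, whereas stationary stromal cells also produce them where their borders recede. Poly-L-lysine is expected to give higher counts than fibronectin, laminins or collagen IV. It probably secures fibres more strongly, although our counts will not distinguish increased formation from improved retention.

Cells will be used at passages 3–5 in low-glucose DMEM supplemented with 10% fetal calf serum. Seeding will be sparse enough that neighbouring networks do not touch. At about 24 hours, we will fix with paraformaldehyde and apply fluorescent wheat germ agglutinin. We will not extend the culture, because attached counts can decline as migrasomes detach. As the stain is a general membrane label, TSPAN4 will confirm identity in a subset.

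Images will cover every side of each cell, since fibres may encircle one that has not moved. Scorers will inspect fibre lengths, branch points and ends, accepting both small, triangular early forms and large, rounded mature forms. Detached migrasomes will have their own tally.

We will perform three independent experiments, one per donor. For each coating in each experiment, more than 150 cells will provide the fraction with fibres and, separately, the fraction with migrasomes. More than 50 cells will provide the median number per cell, which is the deciding outcome.

The expected ranking has little independent confirmation. We will therefore report the difference in medians for each experiment and adopt poly-L-lysine only if it ranks first throughout. The decision will apply to yield in these cells. Later work requiring migration trails or a physiological matrix will use fibronectin or laminin-411.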